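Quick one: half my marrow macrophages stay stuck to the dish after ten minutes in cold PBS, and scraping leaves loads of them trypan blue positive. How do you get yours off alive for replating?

Switch to calcium- and magnesium-free PBS with 5 mM EDTA, since macrophage adhesion depends partly on those ions. Rinse twice, leave the cells in it for 15 to 20 minutes at 4°C, then pipette firmly across the dish. Collect into complete medium and spin at 300 g for five minutes.

If you're using tissue culture treated plastic, that's probably the main problem. Grow the next batch on untreated bacteriological Petri dishes, which release them much more easily.

For cells that still cling, try Accutase for 10 to 20 minutes at 37°C, with a gentle push from a cell lifter as a last resort. Accutase can clip some surface markers, so allow overnight recovery with M-CSF. Keep the harvested cells on ice in polypropylene so they don't stick again.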